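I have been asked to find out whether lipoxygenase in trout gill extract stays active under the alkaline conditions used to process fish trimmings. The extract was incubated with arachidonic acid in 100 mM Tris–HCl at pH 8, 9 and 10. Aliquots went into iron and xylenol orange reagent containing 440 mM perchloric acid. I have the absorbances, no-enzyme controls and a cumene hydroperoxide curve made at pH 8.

The samples span three pH values, but the standards cover only one. Despite all that acid, equal hydroperoxide can give roughly twice the color in Tris at pH 10 as at pH 8, so losing half the activity could look like losing none. That factor is not well established, and I need my own slopes. I will make standards and a blank in each incubation buffer, matching its pH, batch and strength, and fit each linear range separately. Before comparing activities, I will calculate concentration as (sample absorbance − control absorbance) / that buffer's slope.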